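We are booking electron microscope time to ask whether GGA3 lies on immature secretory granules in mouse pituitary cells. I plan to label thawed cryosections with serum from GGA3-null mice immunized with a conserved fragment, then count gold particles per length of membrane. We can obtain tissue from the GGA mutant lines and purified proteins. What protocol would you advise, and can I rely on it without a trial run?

Most people would first compare gold counts with a pre-immune grid and accept enrichment on granules. That cannot identify the protein. Pre-immune serum misses antibodies induced by immunization, and related proteins may share a membrane. Serum like yours binds GGA1 on denaturing blots even though the host mice express GGA1.

1. Blot your pituitary cells beside brain for GGA1, GGA2 and GGA3, using animals of the age you will section. Start with 25 µg of lysate and 2–8 ng of purified standards, adjusting to bracket the signals. If GGA3 is scarce, most of the gold could mark a paralog. If it is undetectable, try cells that express it well.

2. Assign the bands in brain. The GGA3 band vanishes in its knockout. A band that remains there, weakens in a GGA1 heterozygote and vanishes in the GGA1 knockout is GGA1.

3. Most importantly, fix, section and label wild-type and GGA3-null pituitary cells identically, even if the blot looks clean. Count both the same way, and confirm by blotting that paralog levels match. Gold that persists in the null cells is not GGA3.

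4. If cross-reaction interferes, try adsorbing the serum against purified GGA1, then repeat these checks.

You can rely on the reasoning behind the genetic controls without a trial, and you can use the serum on blots wherever the assigned bands separate. You cannot assume how it behaves on cryosections, because cross-reaction in fixed material is not established either way. Nor can you assume that adsorption will work until you have retested the serum.

Give your first session to the wild-type and null grids. Proceed to the full GGA3 count only if granule labeling disappears in the null while the paralogs remain. Until then, describe it as serum labeling that could come from any expressed GGA.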